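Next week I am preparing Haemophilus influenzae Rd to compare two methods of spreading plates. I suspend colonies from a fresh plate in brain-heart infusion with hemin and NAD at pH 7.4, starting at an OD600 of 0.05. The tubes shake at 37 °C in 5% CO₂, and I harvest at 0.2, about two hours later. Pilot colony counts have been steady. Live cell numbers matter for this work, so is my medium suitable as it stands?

Yes, keep the broth at pH 7.4. Starting pH becomes a survival concern when H. influenzae reaches high density and waits in stationary phase in broth it has acidified, as happens with an 18-hour harvest. A start as high as pH 9.0 can then leave several times more live cells. You harvest after about two hours at an OD600 of 0.2, when the cells are still dividing and little acid has accumulated. There is no stationary-phase loss for extra base to prevent.

Prepare the medium normally, with hemin at 10 µg/ml and NAD at 2 µg/ml, and warm it before use. Disperse the colonies thoroughly, inoculate to the same density each time, and collect at your usual reading. Make one dilution series per culture and plate it promptly by both spreading methods, alternating their order so that waiting time favors neither.

Work out CFU/ml by multiplying colonies by the dilution factor and dividing by the volume plated in millilitres. Repeat with fresh cultures on three days, and compare the two methods within each culture.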